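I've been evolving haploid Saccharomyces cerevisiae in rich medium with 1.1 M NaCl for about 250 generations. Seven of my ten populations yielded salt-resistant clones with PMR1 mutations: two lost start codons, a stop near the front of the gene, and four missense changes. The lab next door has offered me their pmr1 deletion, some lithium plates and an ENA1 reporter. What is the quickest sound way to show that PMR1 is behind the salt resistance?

A lost start or early stop does not guarantee that an allele behaves like a deletion. With PMR1, evolved alleles can protect against high NaCl while deletion sensitizes cells to it. Both can confer lithium resistance and raise sodium exporter expression, so those borrowed assays could falsely reassure you.

Put your effort into introducing a start loss and two missense changes, base for base, into separate copies of your ancestor at PMR1 itself. Preserve everything else, and mark the wild-type control identically if you need a marker.

Spot tenfold dilutions on your rich medium with and without 1.1 M NaCl, placing each new strain beside its evolved clone, the ancestor, and the borrowed deletion with its parent. Matching the evolved clone shows sufficiency, and a sensitive deletion does not undo that.

Then backcross, look for two resistant spores per tetrad, and sequence pools of about twenty resistant and twenty sensitive segregants. Expect a causal allele near 100% and 0% respectively.

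Avoid claiming a mechanism yet, since residual or altered Pmr1 activity remains unproven.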